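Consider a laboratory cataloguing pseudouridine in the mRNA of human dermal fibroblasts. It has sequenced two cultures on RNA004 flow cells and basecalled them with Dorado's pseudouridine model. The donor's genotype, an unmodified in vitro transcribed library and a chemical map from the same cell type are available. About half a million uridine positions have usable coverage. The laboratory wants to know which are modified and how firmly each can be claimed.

In RNA004 data, pseudouridine is usually basecalled as U, and the evidence for it lies in Dorado's separate modification call. A fully modified site can show only a few percent U-to-C mismatch. Requiring that error, as was usual with RNA002, therefore throws away real sites. Adding C calls to the modified count is also unsound, because they may come from variants or mismapping.

Begin by excluding the donor's variants. Require at least 20 valid reads, defined as reads that match the reference and are classified as modified or canonical. Next, extract the reference 9-mer centred on each site, because the pore model spans nine bases. Obtain its false-positive rate from the unmodified library with the same model and thresholds. Calls lacking this control remain provisional.

Then calculate adjusted occupancy as modified reads divided by valid reads, minus that rate. Keep sites reaching 20% and rank them. For example, 30 modified reads among 60, with a 3% background, would score 47% and pass even without a single C call.

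Check the cutoffs by multiplying the binomial chance of passing by the positions screened. At 1.2% background, four or more modified reads out of 20 occur just under once in 10,000 positions, or roughly 50 times in half a million. Subtracting background makes the actual cutoff stricter, but the calculation ignores systematic errors.

Mark sites uncertain if they have low coverage, low-complexity sequence or another putative modification within five bases. Test those with high mismatch and little Dorado signal separately. Compare the cultures, but grant high confidence only to passing sites with independent support, here the chemical map. Absence from that map does not disprove a site.

Findings are mixed across laboratories. Some contexts may still miscall strongly, and accuracy at partial occupancy is unproven. Check important sites with matched modified and unmodified oligonucleotides, recalibrate after model changes, and never apply this procedure to RNA002 reads.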